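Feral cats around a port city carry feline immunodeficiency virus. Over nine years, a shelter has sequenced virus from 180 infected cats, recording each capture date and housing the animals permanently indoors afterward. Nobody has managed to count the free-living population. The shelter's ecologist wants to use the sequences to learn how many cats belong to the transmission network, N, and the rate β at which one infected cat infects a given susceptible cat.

Transmissions create branches at rate βSI, with S susceptible and I infected cats. Initially S ≈ N, so early branching reveals only βN. Separating the factors requires the later slowdown, which shapes the tree.

For unknown reasons, default-prior birth-death SIR fits in BEAST2 v2.1.3 tend to put N about fivefold high and β tenfold low. Matching tree shapes by approximate Bayesian computation does better, although BEAST2 remains preferable for removal and sampling rates.

Therefore, simulate ten trees per proposal, pruned to 180 tips. Ladderize these and your dated tree, scaling each to unit mean branch length. Subtrees match when their branches and descendants match, which suggests Δ = 0.35·exp(−d²/2)(1 + Δleft)(1 + Δright). Here d² sums squared child-branch differences, and tips or mismatched configurations score zero. Sum over node pairs for K, then average K(A,B)/√[K(A,A)K(B,B)] for k.

With uniform priors and symmetric proposals, accept with probability min(1, exp[2(k_new − k_old)/τ]), using τ = 0.01 + 0.01·exp(−0.0025t) over 10,000 steps t.

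Evidence is limited and mixed, so test both methods on simulated cat epidemics.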